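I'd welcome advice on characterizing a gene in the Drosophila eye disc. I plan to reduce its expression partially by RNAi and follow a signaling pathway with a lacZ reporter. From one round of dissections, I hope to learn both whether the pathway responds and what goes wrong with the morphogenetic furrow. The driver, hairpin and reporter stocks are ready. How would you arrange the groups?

Most people put the reporter in both control and knockdown animals, which counts any interaction between reporter and RNAi as an effect of the RNAi. Such an interaction occurs with ey-Gal4-driven Cdc16 knockdown. Its furrow ordinarily forms and travels poorly, but with one dpp-lacZ line no furrow forms, even though reporter controls make one. Your combination may behave differently, so build in a check.

Arrange the crosses to yield knockdown and control larvae both with and without lacZ, preferably as siblings. Keep them at a single temperature at which the knockdown falls short of its worst possible outcome.

Stain for Elav and examine the lacZ-free discs first. A furrow with photoreceptors at the posterior midline means that initiation succeeded. Next, compare the two knockdown groups for furrow presence and the proportion of the eye field expressing Elav. If they consistently disagree, the reporter or accompanying genetic material is modifying the defect. If they agree, you can use the usual layout from then on.

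For this first round, read the pathway in carriers and take your account of the furrow from their lacZ-free siblings.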